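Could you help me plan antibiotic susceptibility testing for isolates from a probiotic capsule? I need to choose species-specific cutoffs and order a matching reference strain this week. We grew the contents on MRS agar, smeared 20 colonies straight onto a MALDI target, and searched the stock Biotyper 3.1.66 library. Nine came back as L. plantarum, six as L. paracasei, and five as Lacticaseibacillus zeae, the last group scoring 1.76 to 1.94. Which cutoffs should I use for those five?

The usual approach is to treat L. zeae as its close relative L. casei, but that would probably give you the wrong cutoffs. With directly smeared probiotic colonies and this library, L. zeae at 1.7–2.0 most likely means L. rhamnosus, which can miss its own entries despite having thirteen reference spectra.

Test your five first with L. rhamnosus primers known to exclude L. zeae and L. casei. Confirm positives with an independent assay, since evidence for this pattern is limited. Then choose your cutoffs and order the strain for the confirmed species.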